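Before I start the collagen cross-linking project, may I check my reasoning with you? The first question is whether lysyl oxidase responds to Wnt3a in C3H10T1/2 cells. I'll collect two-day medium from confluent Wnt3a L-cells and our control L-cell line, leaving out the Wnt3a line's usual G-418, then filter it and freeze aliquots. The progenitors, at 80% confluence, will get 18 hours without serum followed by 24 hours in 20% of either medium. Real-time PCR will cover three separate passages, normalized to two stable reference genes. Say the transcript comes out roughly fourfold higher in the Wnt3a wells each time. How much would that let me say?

The first consideration is whether enough Wnt3a reaches the cells. Such medium contains very roughly 50 to 200 ng/ml, giving 10 to 40 ng/ml after dilution, which is a useful signalling range. Activity declines at 37 °C, but β-catenin accumulates within hours, so 24 hours allows ample time for a transcriptional response, including an indirect one.

Unequal exhaustion of the two media is unlikely to matter. Each well receives 80% fresh medium, so even complete loss of a nutrient from one stock would lower its final concentration by only a fifth. If both stocks contain 10% serum, both arms receive about 2%, and share the response to its return. Omitting G-418 removes the obvious toxic difference.

The more serious question is whether the lines secrete different amounts of something else, through clonal variation or Wnt3a acting on its producers. TGF-β, for example, induces lysyl oxidase. A fourfold response might require roughly 0.5 to 1 ng/ml of extra active TGF-β in the well, or 2.5 to 5 ng/ml in the stock. Fibroblasts release it mostly in latent form, so an excess that large is unlikely, whereas Wnt3a is expected at an active dose in one medium and essentially absent from the other. Other factors could contribute, but they are a less likely explanation for the whole effect.

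The result would show that Wnt3a-conditioned medium reproducibly raises lysyl oxidase mRNA about fourfold in these cells, with Wnt3a the probable cause. That is a sound basis for starting the project. Blocking the rise with DKK1, or reproducing it with recombinant Wnt3a, would justify naming Wnt3a outright. Direct transcriptional regulation, increased enzyme activity and greater collagen cross-linking would each need their own measurement.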